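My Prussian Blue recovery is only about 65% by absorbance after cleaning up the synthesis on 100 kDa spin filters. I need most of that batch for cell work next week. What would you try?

The missing material is most likely stuck on the membranes, especially if they look blue. Keep the filters and filtrates.

- For blue membranes, add 0.5 mL water, soak for 10 minutes and pipette gently over the surface. Repeat and pool. Next time, use short spins around 2,000 g and concentrate only fivefold.
- If the filtrate is blue, suspect a leak or very small particles, and refilter through a fresh 30 kDa unit.
- If neither is blue, bath sonicate briefly and compare absorbance times volume before and after, allowing for dilution.

If losses persist, dialyze against water overnight with three changes. Check rescued material by DLS before pooling it for cells, and test sterile filtration on a small aliquot, since that can cost you more.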